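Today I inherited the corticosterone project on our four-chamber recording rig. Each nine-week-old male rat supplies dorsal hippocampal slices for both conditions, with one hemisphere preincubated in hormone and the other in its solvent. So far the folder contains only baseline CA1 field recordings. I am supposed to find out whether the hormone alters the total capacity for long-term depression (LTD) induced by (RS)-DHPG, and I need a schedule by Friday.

The word "capacity" decides my dosing. I would normally fill every reservoir with 100 µM, but the EC50 for LTD is around 120 µM in dorsal CA1 and 70 µM in ventral CA1. I would see roughly half the available depression, and a shift in sensitivity would look just like a changed ceiling. Pairing within animals cannot fix that. I need about 1 mM, with 3 mM to check the plateau.

First, I will assign vehicle, 10, 30, 100, 300, 1,000 and 3,000 µM to separate slices in both conditions, rotating them across chambers.

Second, I must order enough drug. Each 20 mL reservoir takes 3.7 mg at 1 mM and 11 mg at 3 mM. A 10 mM aqueous stock would dilute the saline by 10% even at 1 mM, so I will dissolve the powder freshly in saline and check the pH.

Third, position and cutting method both affect LTD. I will cut identically every day and keep only the first four complete dorsal slices. I will remove CA3 and record submerged at 31°C, with GABA-A and NMDA receptors blocked.

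Fourth, I will run input/output curves at one to ten times threshold before the ten-minute application and after 40 minutes of washout. Fitting a line to field EPSP slope against fibre volley amplitude controls for recruitment. LTD (%) is then 100 × (1 − gradient after / gradient before).

Fifth, I will fit LTD = maximum × C^h / (EC50^h + C^h) against concentration C, leaving h free. Separate extra sum-of-squares F tests will compare maxima and EC50 values.

Finally, I will report a maximum only if it is tightly estimated and my top two doses agree. The evidence behind these doses is thin, and millimolar selectivity is unverified, so I will check that volleys hold steady and that blocking mGlu1 and mGlu5 together prevents the depression.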